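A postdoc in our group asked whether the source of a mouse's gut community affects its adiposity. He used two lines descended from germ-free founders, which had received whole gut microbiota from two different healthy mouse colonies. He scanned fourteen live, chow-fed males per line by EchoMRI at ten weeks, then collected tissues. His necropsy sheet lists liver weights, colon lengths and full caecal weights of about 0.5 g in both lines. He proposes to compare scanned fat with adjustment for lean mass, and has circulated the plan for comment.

The plan is sound, and the scans can serve as his primary outcome.

The mention of germ-free founders prompts one question. In mice that are themselves germ-free, the caecum reaches about 3 g, and EchoMRI appears to assign a changeable portion of its contents to fat. Neither amending body weight nor rescanning the carcass without its caecum solves that. Such comparisons need fat depots weighed by someone who has seen neither the group label nor the caecum.

His necropsy sheet settles the matter. Both lines have caeca of about 0.5 g, which is normal for conventional mice, and they were scanned alive and intact. The source of the error is absent, so he can proceed in the ordinary way.

1. Check the instrument log to confirm that calibration passed and that both lines were scanned with the same settings at a similar time of day. This keeps procedural differences out of the comparison.
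2. Plot fat mass against lean mass, marking the points by line. Look for entry errors, and check that the two slopes are reasonably alike.
3. Give the mean and spread of fat mass in grams for each line, so that readers can see the unadjusted values.
4. Fit scanned fat = intercept + line effect + slope × lean mass. The line effect estimates the difference in fat between mice of equal lean mass.
5. Account for cage or litter where animals share them, since such mice are not fully independent.
6. Report the line effect with its confidence interval, and include the caecal weights in the description of the animals.

He has no need to breed another cohort for depot dissection or to apply any caecal correction. The measurements he already holds are suitable for comparing the two lines.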